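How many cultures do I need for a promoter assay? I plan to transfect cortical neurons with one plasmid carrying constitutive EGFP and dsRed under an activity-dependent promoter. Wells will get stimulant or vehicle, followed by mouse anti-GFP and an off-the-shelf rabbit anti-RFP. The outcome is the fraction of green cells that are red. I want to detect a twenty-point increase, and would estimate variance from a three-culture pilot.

Best answer: Unequal delivery of the reporters would normally be the first concern, but yours share a plasmid.

Before calculating power, notice that the marker defining your denominator is present in every cell where you test for the response. If the response detector also picks up that marker, nonresponders score positive. The baseline rises and differences shrink, however many replicates you run.

For you, anti-RFP binding to EGFP would mimic a leaky promoter. If 80% of dsRed-negative cells scored red, a true rise from 10% to 30% would read as 82% to 86%. Your pilot would give misleading variance, and you might discard a good promoter.

Some rabbit anti-RFP antibodies recognise EGFP, though many don't. With those that do, EGFP-only cells appear double-positive and dsRed-only cells stay red-only, so red in a green cell isn't yet evidence of dsRed expression. Vehicle wells can't settle this, because they might express some dsRed.

Add wells with an EGFP-only plasmid at comparable brightness, and others with constitutive dsRed alone. Give both the full stain and the same imaging. If EGFP-only cells show red that disappears without anti-RFP, switch antibodies and repeat. Fix a threshold that scores them negative while keeping dsRed-only cells detectable, then run the pilot and calculate the number of cultures from its between-culture variation.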